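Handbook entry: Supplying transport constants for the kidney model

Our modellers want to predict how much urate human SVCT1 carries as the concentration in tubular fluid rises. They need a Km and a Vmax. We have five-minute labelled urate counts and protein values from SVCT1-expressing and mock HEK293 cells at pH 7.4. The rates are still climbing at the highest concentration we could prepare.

The usual approach is to extrapolate this curve, which fixes little beyond Vmax/Km. More urate dissolves at pH 10, an option often rejected over dianion formation and cell stress. Yet five-minute SVCT1 uptake there is about the same as at pH 7.4.

1. Compare 10 µM tracer at both pH values in sodium-matched Krebs–Ringer buffer, using 20 mM CAPS for pH 10. The tolerance rests on few replicates, so it needs confirming.
2. Check linearity and cell integrity, because longer exposures may not be tolerated.
3. Divide counts/mg/min by medium counts/µL, and subtract matching mock values to isolate SVCT1 clearance.
4. If the alkaline-to-neutral ratio is near one, with a reasonably narrow confidence interval, measure up to 1.5 mM at pH 10. Otherwise, supply neutral clearances only.
5. Multiply clearance by total urate, S, and fit v = Vmax × S/(Km + S). Apply no ionisation correction, since uptake need not follow the monoanion.
6. Label the constants as pH 10 values, because both could have shifted. Warn the modellers that a Km near 1.5 mM is loosely determined, and include the neutral rates to test their predictions.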